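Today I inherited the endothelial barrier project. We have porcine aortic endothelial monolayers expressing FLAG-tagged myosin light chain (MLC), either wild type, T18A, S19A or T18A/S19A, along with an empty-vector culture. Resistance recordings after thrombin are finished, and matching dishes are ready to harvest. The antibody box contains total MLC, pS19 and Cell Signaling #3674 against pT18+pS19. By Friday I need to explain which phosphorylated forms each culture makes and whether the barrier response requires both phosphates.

First I must write down the right prediction: #3674 should give a band in S19A as well as wild type, and none in T18A or T18A/S19A. Its label suggests that losing either site would erase the signal. However, T18 remains available to Rho-kinase and other kinases in S19A, and the antibody detects that product on blots. Ordinary SDS-PAGE would let me mistake one phosphate for two.

My bench plan follows from that.

1. I will harvest each culture untreated and after about three minutes of thrombin, near the di-phosphorylation peak, and blot with all three antibodies. Only wild type and T18A should react with anti-pS19.
2. I will use the vector lane to tell endogenous from introduced MLC. Overexpression can suppress the endogenous protein, so I won't normalize to it.
3. I will run the same samples on 10% gels with 30 μM Phos-tag and 60 μM MnCl2. Before transfer, they get 30 minutes in transfer buffer containing 2 mM EDTA, then 15 minutes without EDTA.
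4. I will probe parallel membranes with each antibody. Reading upward, FLAG-tagged wild type marks zero, one and two phosphates. The decisive check is that the S19A signal occupies the middle position. The double mutant should show no phospho-specific signal.
5. I will calculate each form's fraction from the total-MLC membrane, dividing its density by the sum of all three.
6. I will validate any imaging independently. This antibody barely stains S19A cells and can look strictly di-phospho-specific in native lysates, so neither observation tells me how a mutant will blot.

I cannot predict how strong the S19A band will be relative to wild type, and a different antibody or stimulus would need retesting. For the resistance recordings, T18A/S19A is my loss-of-function comparison, because either single mutant can still support barrier disruption.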